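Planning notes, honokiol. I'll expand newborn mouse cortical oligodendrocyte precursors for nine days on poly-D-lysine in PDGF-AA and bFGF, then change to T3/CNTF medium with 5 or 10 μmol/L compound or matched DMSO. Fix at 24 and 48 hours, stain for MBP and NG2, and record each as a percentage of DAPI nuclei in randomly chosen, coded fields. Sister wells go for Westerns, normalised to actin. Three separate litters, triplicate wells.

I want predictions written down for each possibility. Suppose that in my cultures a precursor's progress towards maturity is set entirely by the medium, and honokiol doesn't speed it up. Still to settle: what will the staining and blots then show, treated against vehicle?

Both stains are scored as fractions, so losing precursors or slowing their division could raise the MBP percentage without any extra maturation. However, honokiol arrives only when the mitogens are withdrawn, so division is already winding down in both arms, leaving little to suppress within 48 hours. Killing would have to be heavy and selective. As a rough example, moving MBP from 20% to 30% would mean losing a third of all cells, every one of them immature. I have no particular reason to expect that at these doses, and it would be obvious in the DAPI counts I'm already collecting.

The prediction is therefore that treated wells match vehicle. From 24 to 48 hours, the MBP-positive percentage will rise and the NG2-positive percentage will fall to the same extent with DMSO, 5 and 10 μmol/L. The blots will agree, with MBP/actin rising and NG2/actin falling alike in all arms. Litters may differ in baseline, but there should be no consistent dose trend within them.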